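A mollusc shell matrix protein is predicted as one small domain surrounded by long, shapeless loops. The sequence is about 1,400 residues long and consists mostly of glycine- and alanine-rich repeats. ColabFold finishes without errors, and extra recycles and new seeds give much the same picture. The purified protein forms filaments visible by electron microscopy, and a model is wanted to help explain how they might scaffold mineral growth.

**Possible cause.** The default MMseqs2 search may have aligned almost nothing to the repeats, probably because it suppresses matches with biased composition. New seeds and extra recycles cannot supply the missing sequences.

**Diagnosis.** Count the non-gap entries in each alignment column. If the repeats are already deeply covered, expect little from another search and consider real disorder. If depth collapses where they begin, change the search before trimming them. Jackhmmer can sometimes find hundreds of times more sequences.

**Remedy.**

1. Split the protein into pieces shorter than about 1,000 residues without cutting through a domain. Do not mask the repeats.
2. Run Jackhmmer on every piece against UniRef90, small BFD and MGnify, and combine the results.
3. Keep hits with at least 50% query coverage and 20% identity, treating both values as starting points.
4. Recount the columns and check against MMseqs2 that the repeats themselves are deeper. Loosen the coverage filter if it strips out relatives of the small domain.
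5. Build five AlphaFold2 models using eight ensemble passes, which resample the alignment and are distinct from recycles. Relax the models with Amber.
6. Look for the same topology across models, separate runs and different repeat domains. Record depth and pLDDT by domain for both searches.

**Checking the outcome.** If the loops now fold, state that the result depends on the alignment. A recurring topology deserves testing even at a pLDDT around 50, although its atomic details are unreliable. The new hits may be unrelated proteins of similar composition, and AlphaFold2 sometimes invents solenoids.

This remedy rests on little evidence and may not carry over to shell proteins. Test the model against the filaments themselves, using their width, diffraction, chemical shifts and any NOE contacts. Circular dichroism cannot settle the matter alone, because polyglycine-II and polyproline-II conformations can resemble disorder.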